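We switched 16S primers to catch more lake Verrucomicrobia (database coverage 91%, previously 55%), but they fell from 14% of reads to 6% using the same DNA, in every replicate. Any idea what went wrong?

Most likely the new primers mismatch one or two Verrucomicrobia lineages that dominate your lake. Coverage counts every database entry equally, including many from soil and guts, so a pair can score better overall while doing worse on your organisms.

The quickest check is to classify both datasets the same way and compare them by family or genus. If particular groups collapsed while others held steady, run both pairs through TestPrime for those groups, looking at total mismatches as well as those near the 3′ end. Use full-length references, because the primer sites in your reads reflect the primers themselves. If you find a mismatch in a group that collapsed, add a primer variant that covers it or return to the old pair.

If all the lineages fell by a similar factor, the next suspect is dilution. The new pair may recover more of something else, such as chloroplasts, freshwater SAR11 or Actinobacteria. Remove organelle reads, then compare Verrucomicrobia against a few abundant taxa that both pairs match. If those ratios are unchanged, nothing was lost, and 6% may be the better estimate. Newly recovered taxa would have to make up over half your reads to explain the whole drop, so this should be obvious.

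Processing is the third possibility, particularly if the new amplicon is longer. Old truncation settings or length filters can selectively discard taxa, so look for losses at merging and rerun with forward reads alone. If Verrucomicrobia return, adjust those settings. Also check that your classifier wasn't trained on the old region.

Should it remain unclear, sequence a few samples with annealing 3 to 5°C lower, since a rebound points to primer binding. The old 14% could itself be an overestimate despite 55% coverage, because a group gains read share whenever it amplifies better than the community average. Check both pairs for excess or deficit against Verrucomicrobia qPCR as a share of total bacterial copies in the same DNA. Since qPCR has its own primer biases, I'd also profile 16S reads from shotgun data on two or three extracts before committing a large study to either pair. Meanwhile, avoid pooling results across primer sets.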